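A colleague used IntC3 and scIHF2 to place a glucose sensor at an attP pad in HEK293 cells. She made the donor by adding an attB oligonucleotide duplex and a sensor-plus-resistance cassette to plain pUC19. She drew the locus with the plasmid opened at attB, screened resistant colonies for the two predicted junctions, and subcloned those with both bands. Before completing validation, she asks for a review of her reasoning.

Screening only for attB junctions is the customary approach, and it can miss targeted clones when the donor also carries attL, because IntC3 then favors inserting the whole plasmid through attL. Her donor, however, was built by adding attB to pUC19, which has no att sites of its own. That competing route is unavailable, so her map and screen are right. She should finish as usual by sequencing the attR and attL junctions, confirming internal order by PCR, and checking copy number with a Southern fragment that reaches flanking DNA.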